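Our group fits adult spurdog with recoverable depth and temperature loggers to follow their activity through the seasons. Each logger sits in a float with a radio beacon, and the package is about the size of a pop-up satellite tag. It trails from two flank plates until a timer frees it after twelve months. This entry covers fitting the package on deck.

1. Dissect a similarly sized carcass to locate the cartilage at the base of the first dorsal spine, because no exact needle depth is established.
2. Position the plastic plates on silicone pads, with their front holes over the spine's base. This choice matters most. The inviting muscle near the fin's rear is thin, and wires can migrate out of it after six or seven months, presumably through drag.
3. Push the front hollow needle across through the cartilage, avoiding the hard spine and the vertebral column below. Expect firmer resistance than in muscle, since this is the tissue that will hold the wire.
4. Pass the rear needle through muscle one hole spacing behind, keeping it parallel so the plates align. Draw through 0.8 mm stainless steel wires and secure them.
5. Leave just enough harness for the float to clear the fin, because slack invites entanglement.
6. Examine early floats and recaptured sharks, since the evidence is limited and comes from satellite tags on pregnant females. A float still carrying its plates and harness suggests pull-through.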